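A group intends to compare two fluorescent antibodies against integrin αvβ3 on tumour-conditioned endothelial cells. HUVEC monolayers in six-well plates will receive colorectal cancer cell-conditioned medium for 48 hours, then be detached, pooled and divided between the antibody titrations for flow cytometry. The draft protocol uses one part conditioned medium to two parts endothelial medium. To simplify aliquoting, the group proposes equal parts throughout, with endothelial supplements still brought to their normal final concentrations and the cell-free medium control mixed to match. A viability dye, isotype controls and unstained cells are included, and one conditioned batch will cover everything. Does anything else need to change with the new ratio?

Moving from one part in three to equal parts raises the conditioned fraction from about 33 to 50 percent. The cells will receive one and a half times the concentration of tumour-derived factors, along with somewhat more spent medium. The most obvious hazard would be dilution of endothelial growth supplements, but these are being restored to their normal final concentrations. The larger share of tumour-cell base medium is also accounted for, because the cell-free control is mixed to match.

Greater nutrient depletion or lactate carryover could stress HUVECs over 48 hours. However, half the mixture is still fresh endothelial medium, and equal parts is an ordinary proportion for this kind of treatment. Nothing described suggests an unusually exhausted batch. Should there be a modest rise in cell death, the viability dye allows those cells, which bind antibodies nonspecifically, to be excluded. A separate pilot of the ratio would cost days to examine a small risk that the experiment itself will reveal.

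The stronger stimulus might also shift surface αvβ3 abundance. That would matter if the group were comparing results with earlier work at the old ratio, but the comparison here is between two antibodies on one pool of cells. Any change in expression, like any well-to-well difference in detachment, is present in the material given to both. The titrations will establish suitable concentrations at whatever expression level results, while the unstained and isotype samples show autofluorescence and background binding. HUVECs already express αvβ3, so having a target to detect does not depend on achieving a precise degree of induction. Finally, the new ratio consumes more conditioned medium, but one batch covers everything, so it introduces no batch difference.

The group can switch to equal parts throughout and leave the rest of the protocol as drafted.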